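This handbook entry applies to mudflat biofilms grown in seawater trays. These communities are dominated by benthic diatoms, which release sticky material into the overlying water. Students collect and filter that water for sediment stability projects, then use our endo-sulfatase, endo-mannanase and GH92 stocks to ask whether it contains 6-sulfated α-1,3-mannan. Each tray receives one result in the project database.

People usually concentrate, desalt and digest, but retained polymers may block the enzymes completely, making negatives inconclusive.

1. Enrich by anion exchange first to reduce interference. Try washing with 1.35 M NaCl and eluting with 2.5 M, confirm mannose by acid hydrolysis, and desalt.
2. Digest and measure reducing sugars against an undigested control, because the product is mostly mannose-6-sulfate. Measuring free mannose requires an additional exo-acting sulfatase.
3. Spike negative eluates and buffer with pure mannan, since evidence on this inhibition is limited. Record "not detected" only if the gains match.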